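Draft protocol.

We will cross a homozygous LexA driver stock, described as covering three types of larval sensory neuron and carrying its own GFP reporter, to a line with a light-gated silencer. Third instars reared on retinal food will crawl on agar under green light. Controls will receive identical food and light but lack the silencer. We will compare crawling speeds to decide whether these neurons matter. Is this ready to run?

Comments. Light itself could alter crawling, but the identically lit controls cover that.

The weaker point is that one group measurement will be read as though every intended cell had been affected. Cells that escape an intervention keep functioning and make its effect look small. Cultures given several plasmids show a similar pattern: for unknown reasons, many marker-positive cells fail to express the full set, lowering the apparent output per cell.

Here, an unsilenced sensory type could sustain crawling, and you would wrongly exclude all three. Your cross halves the stock's driver dosage, which can matter with RRa-Gal4. In third instars, one copy of that driver-GFP chromosome can show only the aCC motor neuron, while two add RP2, so outcrosses count as aCC-only and RP2 work needs homozygotes. Not every lab finds this, and whether your LexA line behaves similarly is unknown.

1. Rear one-copy and two-copy larvae under assay conditions.
2. Score GFP in each sensory type, segment by segment, at third instar.
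3. Check the silencer separately, since GFP may not reflect its expression.
4. If full coverage needs two copies, supply the driver from both parents, in controls as well.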